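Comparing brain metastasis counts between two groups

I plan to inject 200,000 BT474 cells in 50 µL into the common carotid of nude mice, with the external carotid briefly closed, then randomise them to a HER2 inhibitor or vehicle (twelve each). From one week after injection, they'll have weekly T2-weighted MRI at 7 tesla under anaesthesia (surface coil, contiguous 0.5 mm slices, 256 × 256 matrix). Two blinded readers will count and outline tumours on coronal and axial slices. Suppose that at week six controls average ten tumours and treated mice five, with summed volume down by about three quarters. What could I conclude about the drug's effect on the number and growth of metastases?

The count depends on how large a deposit must be before it becomes visible. Assuming a field of view near 20–25 mm, pixels are roughly 0.1 mm across, but slices are 0.5 mm thick and T2 contrast is modest. Reliable detection probably requires a diameter of around 0.5 mm, or about 0.07 cubic millimetres, containing some tens of thousands of cells. Reaching that from one cell takes roughly 15 doublings, or one every three days for six weeks. That is brisk for BT474, so even allowing for seeding by small clumps, many deposits are likely to lie near or below the limit.

Missing small deposits would matter little if both groups lost the same fraction, but a drug that slows growth changes that fraction. Suppose it eliminated nothing and made every deposit a quarter as large in volume, which is only two doublings fewer. Diameters would fall to about 63% of control values, so tumours that would have measured 0.5–0.8 mm would drop out of view. If half the visible control tumours lay in that range, which is plausible, the count would fall from ten to five with no change in the true number. Summed volume would fall by slightly more than three quarters, since the largest tumours dominate it. Growth inhibition alone could thus reproduce both observations, and blinded readers and a second plane would not recover the hidden deposits.

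The supportable conclusion is that the drug substantially reduces MRI-visible tumour burden and halves the number of detectable tumours at week six, consistent with slower growth. It cannot be concluded that fewer metastases formed or survived. Weekly volumes of individual lesions can test growth rate directly, and delayed appearance in treated mice would favour suppression. Establishing the true number requires serial brain sections stained for a human marker, counting micrometastases and single cells in both groups.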